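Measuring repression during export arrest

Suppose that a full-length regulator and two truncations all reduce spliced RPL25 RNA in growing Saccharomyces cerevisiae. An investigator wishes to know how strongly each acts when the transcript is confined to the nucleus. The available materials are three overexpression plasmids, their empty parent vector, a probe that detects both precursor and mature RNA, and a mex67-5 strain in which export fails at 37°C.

A decrease can be measured only if the control has RNA to lose. Export arrest exposes retained transcripts to the nuclear exosome, which can deplete them so far that all three proteins appear equally ineffective. The remedy is to work in mex67-5 rrp6Δ, which lacks a nuclear exosome nuclease, with wild type and the single mutants alongside.

Grow transformants selectively at 25°C to early log phase, reserve a baseline sample, and warm half of each culture. Set the harvest with an empty-vector pilot spanning 15 to 120 minutes. Most pre-existing message should be gone, yet the spliced band must be strong enough to reveal a severalfold drop. Hours of heat can undo the benefit of the deletion.

Quantify each RNA form against SCR1. Report one minus the construct-to-vector ratio of spliced RNA, beside its baseline value.

The approach rests on slender evidence and has not worked uniformly across laboratories. Establish that the RNA is nuclear, rises upon RRP6 deletion, and falls again with full-length regulator. Abundant targets need no deletion, whereas those degraded mainly by Rat1 may not be rescued.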